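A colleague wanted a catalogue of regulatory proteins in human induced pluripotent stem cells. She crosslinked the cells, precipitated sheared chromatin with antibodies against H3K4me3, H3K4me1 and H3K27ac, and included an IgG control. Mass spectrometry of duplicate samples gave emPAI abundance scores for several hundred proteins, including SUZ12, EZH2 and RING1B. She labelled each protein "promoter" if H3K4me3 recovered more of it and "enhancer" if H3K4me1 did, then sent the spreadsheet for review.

These scores arise when an antibody captures marked chromatin fragments and brings along the proteins crosslinked to them. Each score therefore reflects all the chromatin a protein occupies, wherever its peaks are annotated. Active promoters are rich in H3K4me3, so her rule suits proteins concentrated there. Polycomb proteins, however, spread around repressed promoters, where both marks can be similarly low. Expect near ties, with PRC2 tipping toward H3K4me1 and receiving false enhancer labels.

The spreadsheet needs the following revisions, of which the third matters most.

1. Average the replicate emPAI values and retain proteins at least fivefold above IgG.
2. Treat the higher score as a provisional call and show the H3K4me3/H3K4me1 ratio beside it.
3. Flag every PRC1 and PRC2 subunit as unreliable by identity, including SUZ12, EZH2 and RING1B. Read their enhancer labels as possible binding around repressed promoters. PRC1 may land on the promoter side and still needs the flag. Label other near ties ambiguous, since they need not indicate binding to both elements.
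4. For proteins with emPAI of about 0.1 or more, rank regional activity by dividing the H3K27ac score by the larger H3K4 score. A low value with a near tie fits repressed promoters without proving the case.
5. Where ChIP-seq exists, correlate the protein's binned signal with each mark, and inspect both marks over the whole bound region plus several kilobases of flank. Set the near-tie cutoff from the margins of wrong calls, and report accuracy for each class with and without Polycomb.

Agreement between duplicates or subunits should not reassure her, because they all sample the same chromatin. Her clear calls for other proteins remain useful, although enhancer binders often occupy promoters too. The evidence for this bias is limited to one mouse stem cell line, so the last step also tests whether it holds in her human cells.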